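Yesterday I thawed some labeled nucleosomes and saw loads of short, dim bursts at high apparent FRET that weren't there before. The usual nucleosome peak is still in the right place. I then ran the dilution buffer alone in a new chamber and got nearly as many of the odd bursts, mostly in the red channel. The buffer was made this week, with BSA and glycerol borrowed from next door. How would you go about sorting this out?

The buffer is almost certainly the source, and your nucleosomes are probably fine. Fluorescent impurities that emit mainly in the red channel look like high FRET, and you see them without any sample. I'd suspect the borrowed BSA first, then the glycerol, and then the water, other stocks or the new chamber. BSA carries fluorescent contaminants that vary between lots, and a shared bottle of anything can pick up dye.

Record a few minutes each of clean water, buffer without either additive, buffer with only BSA, and buffer with only glycerol. Use the normal working concentrations and laser power, with a fresh chamber each time, and compare bursts per minute at a fixed threshold. Include some old buffer if you have any. If even water gives bursts, check that you're focused about 20 µm above the glass, then try another water source and another batch of chambers. If only the basic buffer adds them, test its stocks individually.

For dirty BSA, use your previous lot or screen a high-purity one at about 0.1 mg/mL. You could also use a PEG-coated chamber without BSA, checking that the nucleosomes remain intact. For dirty glycerol, open a fresh spectroscopy-grade bottle, or leave it out, as the measurement rarely needs it. Make the replacement in fresh plasticware. Don't count on a 0.22 µm filter, because dissolved fluorophores go straight through.

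Once the blank is quiet, rerun the nucleosomes. If some odd bursts remain, check their storage buffer and try another aliquot. Yesterday's data are probably usable with a higher photon threshold or, if you used alternating excitation, a dual-channel burst search and stoichiometry filter. Apply the same selection to the blank to confirm that it removes the contaminant, and be cautious about population fractions, since thresholds can bias them.

When you find clean stocks, set aside aliquots just for single-molecule work, and run a blank with each new buffer.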